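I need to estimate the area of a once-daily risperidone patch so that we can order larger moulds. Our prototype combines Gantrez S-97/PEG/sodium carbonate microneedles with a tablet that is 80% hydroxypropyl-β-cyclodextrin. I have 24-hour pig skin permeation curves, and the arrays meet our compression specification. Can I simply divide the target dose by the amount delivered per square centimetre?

Hold the order, because you may be sizing the wrong hydrogel. Cyclodextrin-rich tablets can cause these needles to leave tips behind within a day, and compression testing gives no warning. The evidence is thin, so check directly. Run your gel and citric-acid-crosslinked PVA/PVP in skin for 24 hours, each under your tablet and a version substituting glucose for cyclodextrin. Examine the arrays and unwiped skin microscopically. If only cyclodextrin causes breakage, replace the affected gel. PVA/PVP is likelier to stay whole. Then estimate area using delivery from a pairing that withdraws intact.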